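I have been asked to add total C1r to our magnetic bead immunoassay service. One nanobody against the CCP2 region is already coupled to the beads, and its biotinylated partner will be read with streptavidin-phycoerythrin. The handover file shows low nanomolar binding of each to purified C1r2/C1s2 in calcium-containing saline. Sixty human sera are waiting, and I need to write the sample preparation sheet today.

I will dilute the sera 1:100 in calcium-free diluent containing 5 mM EDTA, and use it for standards and further dilutions too. Serum C1r is held inside calcium-dependent C1, which probably covers these epitopes whether capture happens on beads or in wells. The handover affinities were measured without C1q, so copying that buffer could leave my beads dark. Nor can I count on dilution to take C1 apart. Evidence across nanobody pairs is thin, so I will first read serum and purified C1r with and without EDTA, looking for a gain only in serum.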